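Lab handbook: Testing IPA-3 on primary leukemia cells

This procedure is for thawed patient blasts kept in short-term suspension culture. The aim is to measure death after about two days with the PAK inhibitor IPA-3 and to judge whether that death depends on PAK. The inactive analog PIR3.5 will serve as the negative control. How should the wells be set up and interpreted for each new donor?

A hasty reading would count PIR3.5 death as background and could wrongly dismiss IPA-3 killing as nonspecific. The analog is mild in most leukemia lines, yet at 20 μM for 48 hours it kills about 90% of HL-60 cells, for unknown reasons, while IPA-3 kills about 30%. In primary blasts, this is a risk to check.

1. Split each donor's culture into DMSO, 20 μM PIR3.5 and 20 μM IPA-3, and count dead cells at 48 hours. The vehicle reveals whether the analog itself kills.
2. If PIR3.5 stays near DMSO while IPA-3 kills, keep the control. It is usable, although it does not prove PAK dependence.
3. Before comparing donors, fix the density and estimate exposure, because equal doses can give unequal cell-associated drug. Measure IPA-3 fluorescence by flow cytometry at one hour (405 nm excitation, 450 nm emission), subtract the untreated mean and divide by cell volume.
4. If PIR3.5 kills substantially, neither subtract it nor infer off-target action, since the compounds need not share side effects. Set it aside, check a second lot, then try an unrelated PAK inhibitor and genetic depletion.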